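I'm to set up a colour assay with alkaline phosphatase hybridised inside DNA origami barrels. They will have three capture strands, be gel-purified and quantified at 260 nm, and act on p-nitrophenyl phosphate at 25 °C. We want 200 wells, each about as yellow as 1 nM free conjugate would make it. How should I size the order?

My concentration will count containers, while the colour depends on their contents. Some containers may be vacant, and an enclosed catalyst may work at a different speed. If I equate one barrel with one free phosphatase, I could get pale plates or saturated ones.

For phosphatase that is only a suspicion, drawn from mixed results with horseradish peroxidase. Open tubes with four capture strands can be about fivefold less active per mole than free conjugate with o-phenylenediamine, and worse with tetramethylbenzidine (pH 5, occupancy unknown). Well-loaded closed cages can reach 9–10 times free turnover (ABTS, pH 7.5). Why they differ is untested.

So I'll pilot 0.1–40 nM barrels against 1 nM conjugate, in our buffer and substrate. Blank-corrected initial slopes will give r, the rate per mole of barrels over that of conjugate. I'll order for 1/r nM per well, add repeats, and divide by purification recovery.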